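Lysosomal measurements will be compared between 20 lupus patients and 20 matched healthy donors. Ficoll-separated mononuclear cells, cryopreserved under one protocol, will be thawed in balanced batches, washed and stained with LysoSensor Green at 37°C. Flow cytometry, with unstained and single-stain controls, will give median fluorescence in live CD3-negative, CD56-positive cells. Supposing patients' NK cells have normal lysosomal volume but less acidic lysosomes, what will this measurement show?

The expected result is lower median LysoSensor Green fluorescence in patients' NK cells. The dye is a weak base that accumulates in acidic compartments and fluoresces more strongly when protonated, so a rise in lysosomal pH dims the signal.

A single intensity also depends on how much lysosomal space a cell contains, and an enlarged compartment could mask weaker acidification. Here volume is taken to be normal, so that cannot offset the change. Freezing and thawing can disturb lysosomes, but both groups share one protocol, batches are balanced and dead cells are excluded, leaving little reason to expect handling to erase or reverse the difference.

We will compare the 20 patient medians with the 20 control medians, accounting for matching and batch. Individual values may overlap, and the size of the drop will not translate into pH units without calibration. The straightforward expectation holds: the patients' NK cell histograms should shift towards lower green fluorescence, reflecting less acidic lysosomes.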